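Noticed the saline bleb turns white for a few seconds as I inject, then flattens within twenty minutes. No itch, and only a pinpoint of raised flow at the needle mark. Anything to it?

No, that's a normal saline control. The injected fluid briefly squeezes blood out of the superficial vessels, which turns the bleb white, and it flattens as the saline disperses. The pinpoint of raised flow is just the response to the needle. A tense, pale bleb is also a good sign that you're injecting into the dermis.

You can carry on as you are, keeping the volume, depth and injection speed the same at active and control sites and comparing them at matching times. It's worth outlining each bleb straight after injection, so that you don't later mistake it for a wheal. I'd only look again if a saline site began to itch, grow or develop a spreading flare, in which case I'd check for carryover of pruritogen or dermographism.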